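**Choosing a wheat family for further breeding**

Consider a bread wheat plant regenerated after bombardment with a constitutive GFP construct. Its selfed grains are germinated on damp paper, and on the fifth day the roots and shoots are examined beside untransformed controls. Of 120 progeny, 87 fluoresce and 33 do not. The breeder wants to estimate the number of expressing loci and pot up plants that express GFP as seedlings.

Such counts arise from the segregation of inserts at meiosis. A plant hemizygous at one locus passes it to half its gametes, so three quarters of its selfed progeny inherit it. Two unlinked loci raise that share to fifteen sixteenths, while one locus transmitted through only one sex gives a half.

When fluorescence is read in endosperm, it can overstate the number of expressing seedlings, because the two tissues need not both express a bombarded insert. Here the scores come from roots and shoots. They already describe the tissue of interest, and the ordinary analysis applies.

1. Calculate the expected counts. For 120 seedlings, these are 60 and 60 under 1:1, 90 and 30 under 3:1, and 112.5 and 7.5 under 15:1.

2. For each ratio, obtain chi-square by summing (observed − expected)²/expected over the two classes. For 3:1, this is 9/90 + 9/30 = 0.40. The values for 1:1 and 15:1 are 24.3 and about 92.5.

3. Reject any ratio whose value exceeds 3.84. Only 3:1 survives here, although in other families none may fit.

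4. Report that the family is consistent with one locus expressing in seedlings. That locus may contain several linked copies, and silent loci go uncounted, so the ratio does not establish a simple insert.

5. Pot up the required number of plants directly from the 87 fluorescent seedlings. No allowance for disagreement between tissues is needed, since each has been seen to express GFP.

6. If it matters whether the dark seedlings lack the transgene or carry it silently, test them by PCR.

7. Self the selected plants and score their seedlings in the same way, to confirm that expression persists and to find families that no longer segregate.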